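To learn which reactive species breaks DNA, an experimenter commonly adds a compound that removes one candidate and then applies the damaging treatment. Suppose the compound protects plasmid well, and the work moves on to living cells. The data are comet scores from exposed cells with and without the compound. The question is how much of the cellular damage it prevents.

A comet score reflects background breaks, exposure damage and any damage the scavenger provokes in living cells. Plasmid cannot show the last contribution, yet it can dominate. Carboxy-PTIO alone can bring lymphocytes to around 60% damage, with no further rise under plasma. Other cells and assays give mixed results, so measure this contribution in yours.

Two exposed scores cannot separate these sources. Add unexposed cells with scavenger, S₀, and with vehicle, V₀, handled identically to their exposed partners, S and V.

Exposure adds V − V₀ without scavenger and S − S₀ with it. The ratio is the fraction of damage remaining, so protection is 1 − (S − S₀)/(V − V₀).

Now suppose the reagent produces a high, flat curve. Then S equals S₀, and the formula awards complete protection to a harmful compound. You must therefore plot raw scores over several exposure times and calculate only when both curves start low together and remain below the ceiling.

If S₀ is elevated, find gentler conditions that still protect plasmid, or switch compounds. Until that control is clean, the species' role in cells is unknown.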